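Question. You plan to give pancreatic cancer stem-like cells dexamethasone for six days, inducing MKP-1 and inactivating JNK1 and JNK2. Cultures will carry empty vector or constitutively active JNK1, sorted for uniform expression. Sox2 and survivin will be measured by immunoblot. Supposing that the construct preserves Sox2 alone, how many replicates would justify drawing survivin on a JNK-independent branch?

Model answer. Patchy expression is the usual concern with an incomplete rescue, but these cultures are sorted for uniformity.

What matters more is that two related enzymes are switched off and only one is put back. Relatives can have different jobs, and any job belonging to the one still inhibited stays undone in every replicate. Here Sox2 shows that the construct replaces JNK1, but says nothing about JNK2. The diagram could therefore understate JNK's role by an entire branch. In cells of this kind survivin appears to depend mainly on JNK2, which probably mediates its suppression, although the evidence is thin.

No number of replicates would justify the drawing. When one isoform rescues only some effects, division of labor is a leading explanation. Keep ordinary replication and spend the remaining cultures on knocking down JNK1 and JNK2 separately, confirming that each knockdown spares the other, and blotting both outputs together. Also test whether two distinct pan-JNK inhibitors lower survivin without dexamethasone, and whether knocking down the glucocorticoid receptor or MKP-1 blunts its fall during treatment. Until then, report only that active JNK1 was insufficient to preserve survivin.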